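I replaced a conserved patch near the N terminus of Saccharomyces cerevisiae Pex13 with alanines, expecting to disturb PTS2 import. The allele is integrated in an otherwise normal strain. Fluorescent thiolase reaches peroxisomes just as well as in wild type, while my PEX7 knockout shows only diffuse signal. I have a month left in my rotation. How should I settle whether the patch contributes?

Most people would first image more cells, but better precision will not expose a fault that spare Pex7 compensates for. Your knockout shows only that some carrier is needed. Spend the month varying its abundance.

1. Prepare wild type and mutant with and without a tetracycline-responsive riboswitch immediately before the PEX7 start codon. Keep the knockout, and add a PTS1 reporter throughout.
2. Give every strain 250 µM tetracycline during 16 hours at 30 °C in rich medium containing 2% glycerol and 0.1% oleate.
3. Blot Pex7 through a single C-terminal epitope, verified to preserve function. Seek roughly tenfold less in both riboswitch strains. Wild type must still import, so weaken repression if necessary.
4. Measure peroxisome-to-cytosol ratios at both levels. A thiolase gap that opens with normal PTS1 import means the patch is required when Pex7 is limiting.
5. At native expression, clear lysates at 2,000g and pellet at 20,000g. A larger pelleted share of Pex7 in the mutant suggests failed return. It should vanish without Pex18 and Pex21 and largely persist without the PTS1 receptors.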